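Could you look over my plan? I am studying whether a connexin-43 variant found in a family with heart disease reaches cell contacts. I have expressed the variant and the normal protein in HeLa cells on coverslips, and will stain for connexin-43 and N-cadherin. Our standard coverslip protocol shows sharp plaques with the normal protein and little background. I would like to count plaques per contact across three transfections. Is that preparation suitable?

How well a fixative preserves staining depends on the specimen as well as the antigen. In heart tissue, the acetic acid in common glyoxal recipes weakens junction staining, so hearts are best started in plain 3% glyoxal in PBS. Your proteins are of cardiac interest, but your specimens are cultured HeLa cells, where acidified glyoxal works well. Keep your standard fixative, including any acid and ethanol. Fix both constructs in parallel, include untransfected cells, hold the exposure constant and count plaques blind to construct.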